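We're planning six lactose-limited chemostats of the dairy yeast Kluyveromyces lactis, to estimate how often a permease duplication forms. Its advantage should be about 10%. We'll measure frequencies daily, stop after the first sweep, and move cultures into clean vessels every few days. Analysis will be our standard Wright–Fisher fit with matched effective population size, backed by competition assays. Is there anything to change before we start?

Most people would warn you about wall growth, but your frequent vessel changes should keep that down.

I'd look at the fact that your analysis settles how the population reproduces before seeing any data. Lock in the wrong description, and a fit will often match the observations by misestimating something else. Food scientists see this in NMR of fats, where allowing one signal shape per crystal type produces crystals that aren't present, probably because one term covers for another's inadequacy.

You're locking in separate generations, with no start-up period or response to lactose, and the formation rate can cover for the resulting mistiming. With baker's-yeast chemostat dynamics and s near 0.1, the rate comes out roughly three- to fivefold high and its credible region misses the truth. Since s stays accurate, competition assays agree regardless. I suspect that your duplication would also appear to form too readily, though that factor rests on limited evidence and may not transfer.

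Add an explicit chemostat model to the plan. Use your organism's maximum growth rate, half-saturation constant and yield, include competing beneficial mutants, and start at inoculation. Generate trajectories with known parameters near those you expect, fit them with both models, and check the recovered rates and interval coverage. Then report the chemostat estimate, or your Wright–Fisher rate divided by the inflation that you measured.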